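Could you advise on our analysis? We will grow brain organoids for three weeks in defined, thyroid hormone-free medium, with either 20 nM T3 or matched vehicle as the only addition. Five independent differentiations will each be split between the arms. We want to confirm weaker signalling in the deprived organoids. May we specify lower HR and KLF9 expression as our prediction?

Pseudoreplication would be most reviewers' concern, but five separate differentiations give you real replicates. You are also fixing the direction of a downstream response in advance. That is risky when the response must vouch for a drug's action several steps earlier. Chronic silychristin, given with T3 to block the transporter MCT8, can raise these very transcripts above T3 alone. The reason is unknown, and such blockade has to be judged by reduced T3 depletion from the medium.

That difficulty involves an inhibitor acting while hormone is supplied. Your deprived arm contains neither, so you are measuring ordinary induction by T3. Specify lower expression in the vehicle arm, average the technical replicates, and run a paired test on the five pairs of ΔCt values.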